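A tall, narrow spectral peak from a degenerating mouse retina looks like an excellent measurement of its natural rhythm. Under urethane anaesthesia, however, the rhythm itself becomes slower and more regular, by an unknown mechanism. More generally, a treatment that makes recording possible can change what is recorded.

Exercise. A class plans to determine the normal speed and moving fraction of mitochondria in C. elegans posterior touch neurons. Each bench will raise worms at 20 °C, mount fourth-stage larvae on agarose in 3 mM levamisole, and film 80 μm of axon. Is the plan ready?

Solution. All specimens share a treatment, so agreement between benches cannot reveal any shift that it causes. Levamisole takes urethane's place, and transport replaces the retinal rhythm. The class would mistake drugged values for normal ones.

The analogy cannot supply the direction. In these neurons, 3 mM levamisole roughly doubles the moving fraction, yet lowers anterograde speed by about a quarter, so the two answers would err oppositely.

Revise the plan to include a drug-free microfluidic membrane, drug alone, and both, with about 15 larvae each and constant device pressure. Expect the moving fraction to be high in both drugged groups. Report each measure separately, and take the baseline from the membrane alone.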